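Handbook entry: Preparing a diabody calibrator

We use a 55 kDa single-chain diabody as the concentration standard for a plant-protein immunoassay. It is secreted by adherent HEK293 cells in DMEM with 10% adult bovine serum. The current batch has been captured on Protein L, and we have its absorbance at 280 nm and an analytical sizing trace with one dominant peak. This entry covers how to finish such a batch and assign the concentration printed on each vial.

The adult serum is the detail that matters. At 10%, it supplies roughly a tenth of the IgG in plasma and far more than fetal serum would. Protein L is listed as not binding bovine immunoglobulin, yet its eluates can contain bovine IgG, albumin–product complexes and kappa chains. Absorbance would count them all as calibrator. The evidence comes from plasma and is narrow, so check your own batch.

1. Load clarified supernatant directly on Protein L, since dilute medium rarely needs precipitation. Wash, elute with acid, neutralize and exchange into PBS at pH 7.2.
2. Assay the eluate by bovine IgG ELISA to decide whether removal is needed.
3. If IgG is present, confirm on an aliquot that the diabody does not bind Protein G. Then pass the batch over that resin and **save the flow-through**. IgG binds, while the diabody, having no Fc, passes. Protein A is riskier because it can retain VH3-family fragments.
4. Calculate removal as 1 − (IgG mass after / IgG mass before), using masses because volumes change. Measure diabody recovery too.
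5. Run Superdex 200 to separate aggregates and dimer from monomer. Albumin complexes mostly emerge early, but a kappa species near 50 kDa can accompany the monomer without distorting its peak.
6. Silver-stain about 500 ng per fraction on nonreducing 8% gels and compare reduced samples. Disulfide-linked light-chain dimers drop to about 25 kDa, whereas the diabody stays near 55 kDa. Blot for product and albumin, because nonreduced albumin migrates nearby.
7. Pool the cleanest monomer fractions, excluding the dimer shoulder, and only then assign a concentration.
8. If kappa chains remain, check for interference in antigen-negative wells and record that absorbance overstates the diabody content.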